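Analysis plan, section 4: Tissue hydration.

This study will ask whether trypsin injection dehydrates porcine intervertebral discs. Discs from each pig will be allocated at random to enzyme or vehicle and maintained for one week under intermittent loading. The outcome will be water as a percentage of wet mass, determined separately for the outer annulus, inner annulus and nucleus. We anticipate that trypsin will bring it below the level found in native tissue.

One randomly chosen disc per pig will also be sampled uncultured on day 0, since a vehicle comparison alone cannot distinguish treated tissue losing water from controls gaining it. In bovine culture, control outer annulus can swell, making papain-treated tissue of near-fresh hydration appear dry. Because laboratories report differing results and our model is different, we will check vehicle against day 0 first. Each region will then be reported against both references, with pig as a blocking factor and multiplicity-adjusted intervals. We will conclude dehydration relative to native tissue only where the interval for trypsin minus day 0 lies wholly below zero.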